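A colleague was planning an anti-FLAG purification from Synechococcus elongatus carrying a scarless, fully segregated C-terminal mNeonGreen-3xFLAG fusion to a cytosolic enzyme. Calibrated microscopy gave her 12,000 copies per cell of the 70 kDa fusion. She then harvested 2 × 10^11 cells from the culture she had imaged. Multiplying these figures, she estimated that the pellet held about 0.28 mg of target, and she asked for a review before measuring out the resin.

Her approach is right, and the count should be used as it stands.

Counts from this kind of strain need adjusting when they are used to describe wild-type cells. In S. elongatus, this tag can leave a protein at roughly half its normal abundance, so a provisional wild-type estimate would be double the fluorescent count. Her pellet, however, comes from the tagged culture she imaged. Any reduction caused by the tag is already included in her measurement, and doubling would promise protein that is not in the tube.

The work can proceed in the ordinary way.

1. Confirm that the microscopy count includes subtraction of cellular autofluorescence and an allowance for immature fluorophore. A fusion that has not yet become fluorescent can still bind the resin.

2. Check a little lysate by western blot. The signal should lie near 70 kDa, since free fluorophore would contribute to the count without supplying intact enzyme.

3. Multiply copies per cell by cells harvested. Here, 12,000 × 2 × 10^11 gives 2.4 × 10^15 molecules.

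4. Divide by Avogadro's number, 6.022 × 10^23 per mole, to obtain about 4.0 nmol.

5. Multiply by 70,000 g per mole to obtain about 0.28 mg, which agrees with her figure.

6. Choose the resin volume from the supplier's stated binding capacity, leaving some spare capacity. Keep samples of the lysate, flow-through and eluate so that any losses can be located.

She should expect to recover less than 0.28 mg, because lysis, binding and elution are never complete. Her notebook should label the count as fusion copies per cell in the tagged strain. No comparison with the parent strain is needed for this purification.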